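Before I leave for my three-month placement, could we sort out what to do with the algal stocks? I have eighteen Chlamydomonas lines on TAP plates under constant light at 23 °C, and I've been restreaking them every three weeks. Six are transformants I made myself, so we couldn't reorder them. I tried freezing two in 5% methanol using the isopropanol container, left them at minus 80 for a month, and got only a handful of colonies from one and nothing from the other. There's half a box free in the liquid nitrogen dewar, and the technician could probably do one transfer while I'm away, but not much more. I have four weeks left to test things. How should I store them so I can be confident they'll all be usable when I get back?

I'd keep all eighteen on duplicate agar slants in cool, dim conditions, and back up the six transformants in liquid nitrogen. Slants usually last three months, so you won't depend on the freezing working. Your poor recovery was most likely due to storage at minus 80, where Chlamydomonas loses viability.

1. This week, inoculate fresh slants from clean cultures. TAP is workable, but minimal medium generally keeps longer for lines that don't need acetate. Include any required supplements. Once they are lightly green, move them to about 15 to 18 °C in dim light with caps slightly loose, keeping the two sets in different places.

2. At the same time, grow the transformants in liquid TAP to about 1 to 2 million cells per ml. Mix 1:1 with 10% methanol in TAP, working in dim light, and make five vials each. Avoid concentrating them heavily, as dense suspensions survive poorly.

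3. Cool them in the isopropanol container at minus 80 for about 90 minutes, then move them straight to the dewar. Thirty vials should fit, leaving room for the parent strain.

4. In week two, thaw one vial per line at 35 °C for about two minutes. Dilute into 10 ml TAP, spin gently and resuspend in fresh medium. Recover overnight in dim light, then plate without antibiotics.

5. In week three, look for plentiful colonies and check that the transgene or phenotype is retained. Refreeze any failures, comparing 3% and 5% methanol, which leaves time to start a second test. For any line that still fails, leave extra slants with another lab.

6. Before leaving, make fresh slants and label a spare set. Ask the technician to transfer one set at about six weeks, keep the originals and leave the other set untouched.

When you return, restreak the transformants on selection and recheck expression, because transgenes can become silenced even in healthy cultures.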